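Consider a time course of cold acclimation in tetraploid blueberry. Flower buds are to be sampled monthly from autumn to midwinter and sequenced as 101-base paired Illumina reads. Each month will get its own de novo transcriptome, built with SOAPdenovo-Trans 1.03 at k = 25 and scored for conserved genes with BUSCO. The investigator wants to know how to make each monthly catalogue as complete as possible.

Trim strictly, using Trimmomatic with adapter clipping, SLIDINGWINDOW:4:15 and MINLEN:30, on reads first corrected with Rcorrector at its defaults. Hold to these settings even if nearly a quarter of the reads disappear. Gentle Skewer trimming preserves coverage, yet in this setup it recovers only about half as many BUSCO genes. Trinity and Trans-ABySS behave differently, usually gaining a little completeness from gentle treatment.

Given strictly filtered input, SOAPdenovo-Trans can equal or surpass Trinity's completeness at k = 21 or with multiple k-mers. Compare those options on one month's library before assembling the series.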